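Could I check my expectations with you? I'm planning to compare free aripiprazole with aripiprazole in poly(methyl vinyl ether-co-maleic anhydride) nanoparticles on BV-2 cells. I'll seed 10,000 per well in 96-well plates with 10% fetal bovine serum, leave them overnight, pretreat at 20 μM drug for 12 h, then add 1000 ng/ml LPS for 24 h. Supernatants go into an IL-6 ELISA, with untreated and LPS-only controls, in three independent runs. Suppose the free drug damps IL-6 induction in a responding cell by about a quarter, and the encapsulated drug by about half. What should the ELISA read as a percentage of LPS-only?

Let's start with what the ELISA sees, which is secretion per cell, times cell number, times the fraction of IL-6 detected. We need to know whether anything in the well changes the last two.

Could we be losing cells? Aripiprazole is a lipophilic base that can stress lysosomes and mitochondria, and 20 μM is a substantial dose. However, serum binds much of it, the plastic takes a little more, and BV-2 cells generally tolerate this LPS exposure. Stock solvent at around 0.1% should add little. We would need to lose a quarter to half of the cells to mimic your effects, whereas a more plausible 10% loss would shift the readings only to about 68% and 45%.

Next we have the carrier, whose anhydrides can react with amines and hydrolyse to acid. Our dose is about 9 μg/ml of drug, so assuming five to ten times as much polymer, we get roughly 1 mM acid groups, which the medium's bicarbonate readily buffers. Could it capture IL-6 or LPS instead? After 12 hours in water and serum, the accessible anhydride should be spent. The remaining polyanion has little attraction for negatively charged LPS, and IL-6 competes with milligrams per millilitre of serum protein for both polymer and plastic. Diluting the supernatant into the ELISA's range weakens any interference further.

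So we should expect about 75% of LPS-only for free drug and about 50% for encapsulated drug, with the small untreated baseline subtracted.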